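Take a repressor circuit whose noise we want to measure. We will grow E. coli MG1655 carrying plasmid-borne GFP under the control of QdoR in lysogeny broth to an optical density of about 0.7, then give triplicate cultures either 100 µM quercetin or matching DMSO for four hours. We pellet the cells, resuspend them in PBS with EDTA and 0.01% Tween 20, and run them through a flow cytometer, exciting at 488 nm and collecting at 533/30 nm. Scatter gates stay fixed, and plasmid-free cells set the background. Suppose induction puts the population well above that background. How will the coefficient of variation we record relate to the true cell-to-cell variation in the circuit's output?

Because E. coli cells are small and each crosses the laser only briefly, we have to consider how much of the recorded spread comes from photon counting, electronics and autofluorescence. These contributions are largely independent of circuit output, so their variances add to the biological variance. They matter most for dim cells, and our induced population is well above background.

We can put rough numbers on what remains. If the true coefficient of variation were 0.40 and measurement contributed 0.10, we would record the square root of 0.40² + 0.10², or about 0.41. Measurement noise would have to approach the biological spread to change our interpretation, and that is unlikely for bright cells expressing GFP from a plasmid whose copy number itself varies. The plasmid-free cells let us make the small background correction by subtracting their mean and variance from those of the sample.

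We therefore expect the induced coefficient of variation to be a good estimate of the true cell-to-cell variation in GFP output within our gate, probably high by a small margin. It represents total variation, including differences in plasmid number, cell size and repressor level. We calculate it from linear fluorescence values for each culture and report the mean and spread of the triplicates, treating the DMSO cultures the same way wherever they also stand clear of background.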